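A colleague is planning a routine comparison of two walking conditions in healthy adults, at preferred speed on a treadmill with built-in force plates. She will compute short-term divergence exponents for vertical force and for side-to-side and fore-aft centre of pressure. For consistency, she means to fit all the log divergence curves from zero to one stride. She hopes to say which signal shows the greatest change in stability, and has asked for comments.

These three signals finish their rapid rise in log divergence at very different times. Vertical force takes about 0.5–0.75 stride, side-to-side centre of pressure takes 1.5–2 strides, and fore-aft centre of pressure takes longer, which may reflect slow wandering along the belt. A one-stride line therefore mixes the rise with the flatter region for force, while covering only part of the rise for centre of pressure. Her ranking of the signals could depend on that choice.

She should begin with a few participants and her own pipeline. The durations above apply to 150 unfiltered strides at 200 points per stride, five embedding dimensions and a delay at each signal's first mutual information minimum. Other processing or another treadmill could shift them.

Next, she should extend each curve until it flattens and draw three fits on it: one step, one stride, and 10–90% of the maximal value. Percentages of a raw logarithm change with the measurement units, so the limits need spelling out. A reasonable first attempt is to measure the height H from the starting value to the maximum, find where the curve first climbs 0.1H and 0.9H above its start, and regress log divergence on time between those points. The plots will show whether that rule behaves sensibly.

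She should then nudge the end of each fixed window in both directions, as these curves fluctuate enough to make slopes sensitive to it. A fixed window is acceptable only if it lies inside every rapid rise and the nudges make little difference. Failing that, she can use the magnitude limits or choose a window for each signal. Whether magnitude limits improve reliability is an open question, but they do adapt to the length of the rise.

As she wants to compare whole rises, I recommend the 10–90% fit, with its definition and curve length stated and the condition effects reported alongside the one-stride results.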